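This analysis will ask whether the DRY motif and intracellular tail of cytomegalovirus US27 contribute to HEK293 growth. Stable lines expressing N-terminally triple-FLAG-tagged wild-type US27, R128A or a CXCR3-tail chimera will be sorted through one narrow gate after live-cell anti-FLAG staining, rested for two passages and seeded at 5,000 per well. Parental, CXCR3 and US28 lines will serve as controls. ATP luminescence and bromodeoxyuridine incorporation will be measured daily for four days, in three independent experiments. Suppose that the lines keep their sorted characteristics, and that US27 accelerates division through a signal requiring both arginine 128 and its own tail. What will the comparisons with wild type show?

A mutant could fail to promote growth simply because too little of it reaches the plasma membrane. Here, however, anti-FLAG staining of live cells detects only receptor with its N terminus exposed outside the cell, and the single narrow gate matches the three lines for that quantity. Since they retain those levels, poor expression or surface delivery will not explain a difference, and the comparisons can be read in terms of signalling.

R128A retains the tail but lacks the required arginine, while the chimera retains the arginine but lacks the required tail. Each will therefore lose the growth signal. From equal seeding, wild-type US27 cells will pull progressively ahead in ATP luminescence while the cultures remain subconfluent, and their greater bromodeoxyuridine incorporation will tie that gain to DNA synthesis. Both mutant lines will show slower increases in luminescence and less incorporation than wild type, with values close to those of parental cells, indicating that the DRY arginine and the native tail are each necessary for the growth advantage.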